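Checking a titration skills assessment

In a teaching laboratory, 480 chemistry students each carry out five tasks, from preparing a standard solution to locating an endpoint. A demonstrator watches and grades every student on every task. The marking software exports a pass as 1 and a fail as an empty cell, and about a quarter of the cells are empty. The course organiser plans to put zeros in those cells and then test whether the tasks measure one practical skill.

Before filling any cell, ask what it stands for. Trouble arises when an unobserved outcome is replaced with the likeliest result for that person and task. The entry is then dictated by the other data, and a fit test can reject a correct Rasch model even after refitting. Here every performance was graded, and an empty cell is the software's code for an observed failure. Entering zero restores the demonstrator's judgement, so the organiser's plan is right.

The standard analysis follows.

1. Convert the empty cells to zeros, and confirm that the table has 480 rows with five grades each. Treating these cells as missing would throw away all the failures.
2. Fit the Rasch model by marginal maximum likelihood. A student of ability θ passes a task of difficulty δ with probability p = 1/(1 + exp(δ − θ)). Fix the origin of the scale, for example by setting mean ability to zero.
3. Apply the Q1 test at the 5% level. It groups students by total score and compares the passes on each task with the number expected. Merge neighbouring groups if expected counts are very small.
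4. Calculate scalability H, which describes how consistently the tasks order students, and person separation reliability, which describes how well the assessment distinguishes them. With only five tasks, reliability may be modest even when fit is good.
5. Report the difficulties with their standard errors, together with the variance of ability and the fit result.

Read the outcome in the ordinary way. If Q1 rejects, inspect the tasks that contribute most and look for a practical explanation, such as an error in one task carrying into the next. If it does not reject, the grades are compatible with the model, although that does not prove it correct. No random imputation or simulation of missing answers is needed.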